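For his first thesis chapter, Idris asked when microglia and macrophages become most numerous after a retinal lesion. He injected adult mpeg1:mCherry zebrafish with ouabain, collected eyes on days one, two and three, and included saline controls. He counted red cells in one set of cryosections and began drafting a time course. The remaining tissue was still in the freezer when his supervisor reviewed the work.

Recount using an L-plastin antibody, accepting cells with or without red fluorescence. This matters most because mpeg1:mCherry marks only some of the apparent macrophages on the days you sampled, despite near-complete coverage in controls. New arrivals may be slow to switch it on, or activated cells may turn it down. Your curve could therefore be too low and might peak on the wrong day. Amplifying mCherry with an antibody is an untested remedy.

1. Take fresh 5 µm sections from the frozen tissue, saving adjacent ones. Block for 30 minutes in 20% goat serum, and incubate overnight with titrated rabbit anti-zebrafish L-plastin. Follow with one hour in green or far-red secondary, then DAPI. Remember that photoreceptors autofluoresce in red.
2. Choose three or four non-consecutive sections from each fish. Draw boundaries at the bases of the outer nuclear and ganglion cell layers, following the limit of dense DAPI wherever ganglion cells have vanished. Include the outer layers if you want the whole retina.
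3. Tally intact nuclei wrapped in L-plastin signal, leaving out the pyknotic nuclei those cells have swallowed.
4. Divide the tally by the length in µm along the outer nuclear layer's base, and multiply by 100. Area is a poor denominator when thickness changes.
5. Work out 1 − (double-positive cells / L-plastin-positive cells) for each day. The evidence for the shortfall is limited and qualitative, so you need your own measurement. It cannot tell you which cells were resident.
6. Use the saved sections for Mpx and H&E on every sampling day. Expect few neutrophils, recognisable by Mpx signal and banded or segmented nuclei. Macrophages should look irregular, vacuolated and laden with debris, while ramified microglia will be hard to see.

If those expectations hold, present the curve as an estimate of microglia plus macrophages, noting that lymphocytes were not tested. Otherwise, deduct the neutrophils or relabel it as leukocytes.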